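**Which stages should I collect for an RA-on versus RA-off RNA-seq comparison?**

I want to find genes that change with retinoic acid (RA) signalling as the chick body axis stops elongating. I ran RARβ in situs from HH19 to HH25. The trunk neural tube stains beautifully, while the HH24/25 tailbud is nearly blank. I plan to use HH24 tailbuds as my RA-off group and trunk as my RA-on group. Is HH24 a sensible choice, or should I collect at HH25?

**Best answer**

Neither stage gives you an RA-off tailbud. By then the tissue expresses the synthesising enzyme Raldh2, has lost the degrading enzyme Cyp26a, and releases RA. RARβ underreports this activity, so both your groups would contain responding cells. Your trunk staining shows only that the probe works.

Redraw the map with Crabp2 before collecting. Its RA response elements are DR1/DR2, meaning direct repeats spaced by one or two bases, whereas RARβ uses DR5. Different receptor combinations may read them, although that is unproven.

1. Make an antisense Crabp2 probe from the roughly 414-base coding region with short flanks. Confirm that the template is not Crabp1.
2. Stain your stage series, with siblings probed for Raldh2 and Cyp26a to locate sources and sinks.
3. Cut medial sagittal, lateral sagittal and transverse sections. Score the mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately.
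4. Expect Crabp2 in the progenitors but not the hinge at HH19-22. By HH24 it should reach the neural hinge and the most medial progenitors, sparing the distal notochord.
5. Culture matched HH19-22 tailbuds for 24 hours with vehicle, RAR and RXR antagonists (5 µM), the synthesis inhibitor disulfiram (1-10 µM), or all-trans RA (100 nM). Develop the stains together.
6. Check that both blocking treatments reduce Crabp2 and that RA increases it. The reductions matter most, because induction alone cannot show that normal expression needs RA. Allow for about a quarter of antagonist-treated specimens showing no clear drop.

Then define your groups. Vehicle-treated versus antagonist-treated tailbuds would suit your question better, and would also avoid confusing RA effects with differences between trunk and tail.

The support for Crabp2 is qualitative and comes from small samples, so finish step 6 before paying for libraries. Do not treat stain intensity as RA concentration.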